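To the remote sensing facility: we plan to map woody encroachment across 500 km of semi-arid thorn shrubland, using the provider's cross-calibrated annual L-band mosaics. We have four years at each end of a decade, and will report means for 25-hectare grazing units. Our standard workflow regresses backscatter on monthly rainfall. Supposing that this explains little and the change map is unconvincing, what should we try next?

Most people would blame speckle, but averaging over 25 hectares removes nearly all of that.

What catches our attention is that each image is a patchwork of dates, processed before it reached you. Differences between patches survive subtraction, and once a supplier has altered the values, even a good record of the weather may predict those differences poorly.

For you, a path that was wetter in the later years would probably read as a belt of advancing shrubs, and the reverse could hide real encroachment. The evidence comes from dry woodland, so treat this as a suspicion. Overlay the acquisition-date boundaries on your corrected change map, and look for steps that follow them through uniform vegetation.

If you find steps, we wouldn't start by hunting for better moisture data. Mosaic stripes can correspond only loosely to wetness, probably partly because the provider has adjusted the paths. Calculate percentage change per year for each of your 16 early–late pairs. Within moving windows at least three or four paths wide, flag path combinations whose change is unusual, starting with the 10th and 90th percentiles as limits. Mask areas flagged in most of their windows, then weight each year in its period's composite by the pairs it retains. Those settings were developed for woodland, so vary them. The steps should fade while known brush clearance stays visible.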